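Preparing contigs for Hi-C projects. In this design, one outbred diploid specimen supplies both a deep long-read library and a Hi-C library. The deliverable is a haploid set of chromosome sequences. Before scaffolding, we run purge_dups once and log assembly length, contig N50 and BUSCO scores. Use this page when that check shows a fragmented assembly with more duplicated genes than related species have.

The customary response is to purge harder and let Hi-C join what remains. However, contigs broken by divergent alleles then become scaffolds with gaps at those sites. Rebuild the contigs first, provided half your long-read depth is enough to assemble.

1. Place the long reads on the unpurged assembly with LAST and last-split, so each segment goes to its best-matching allele.
2. Remove those belonging to the redundant allelic contigs (haplotigs) marked by purge_dups. Retain unaligned reads, which may contain missing sequence.
3. Assemble the remainder anew in Flye, because the graph will now branch less.
4. Cycle until purge_dups marks no haplotigs. Recalibrate its depth thresholds every time, as filtered regions keep only about half their coverage.
5. Select among all cycles for long contigs and few duplicated BUSCO genes, because later is not always better. Disqualify cycles with appreciably reduced completeness.
6. Polish and proceed to Hi-C. Label the product a haplotype mosaic, since it is unphased.

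This procedure has had little testing, so confirm that it improves on your logged values.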